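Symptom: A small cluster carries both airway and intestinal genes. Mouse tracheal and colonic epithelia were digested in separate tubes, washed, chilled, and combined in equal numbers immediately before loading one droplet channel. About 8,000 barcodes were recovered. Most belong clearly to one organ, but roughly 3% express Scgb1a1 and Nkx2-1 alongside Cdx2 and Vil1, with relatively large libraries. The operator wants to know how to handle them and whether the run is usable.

Likely cause: Two cells entered one droplet by chance.

The manufacturer's doublet table becomes misleading when the cell types in a mixed cluster were neighbors in the tissue. Junctions that survive digestion then deliver ready-made pairs, which the table does not count. Here the two types came from different organs and first met just before loading, so they had no junctions to retain. The loading-based rate is the right benchmark for this cluster.

Action: Look up the rate for your kit and recovery, then multiply it by 2 × p × q, where p and q are the proportions of the pooled samples. If the table gives 6%, an equal pool predicts 0.06 × 2 × 0.5 × 0.5, or 3% cross-organ barcodes. That matches the symptom. Remove these barcodes as ordinary doublets, record their number, and continue with the analysis. They give no reason to change the digestion or repeat the run.

Scope: This calculation covers cross-organ pairs. A cluster mixing adjacent cell types from one organ would need its own assessment.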